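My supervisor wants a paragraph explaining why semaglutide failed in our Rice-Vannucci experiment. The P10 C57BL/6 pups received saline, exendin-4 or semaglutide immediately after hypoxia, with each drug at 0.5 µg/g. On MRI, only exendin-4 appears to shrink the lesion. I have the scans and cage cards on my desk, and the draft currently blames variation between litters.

I cannot blame variation yet, because nobody measured blood sugar. This much semaglutide can leave injured pups hypoglycaemic for a day or more while exendin-4 does not, and the added damage could erase real protection. The scans also omit any pups that died, so I will tally losses by arm from the cage cards.

Then I need glucose readings from injured pups in all three arms, before injection and 0.5, 2 and 24 hours afterwards. A fall calls for oral glucose, initially 2 mg/g, with rechecks to confirm correction.

The retest would compare saline with single semaglutide doses of 0.25 and 0.5 µg/g, each with and without glucose, going towards 0.1 µg/g if necessary. I am looking for smaller lesions, normal glucose and no extra losses. Rescue of the higher dose against saline plus glucose would support masking. I will check temperatures back in the nest, since cooling can flatter a drug.

The mechanism rests on sparse evidence, so my paragraph will call the result unresolved. Normal readings would send me to exposure, timing and power.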